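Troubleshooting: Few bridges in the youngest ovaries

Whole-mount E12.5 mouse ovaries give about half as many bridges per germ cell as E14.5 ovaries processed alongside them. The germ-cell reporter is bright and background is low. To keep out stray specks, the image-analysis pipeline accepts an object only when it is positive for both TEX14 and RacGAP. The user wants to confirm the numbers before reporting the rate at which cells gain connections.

Reporting this as a gain in connections could mistake bridge maturation for bridge formation. TEX14 loads slowly onto RacGAP-positive bridges, so the double-positive rule discards around half at E12.5 but only about one in ten at E14.5. This can produce the whole apparent rise.

Remove the TEX14 requirement and reanalyze with that channel hidden. Accept RacGAP rings and side-on bars that connect two germ cells. Reject specks, midbodies and remnants by their three-dimensional position, using a membrane label if available. Reimage if the z-spacing exceeds 0.5 µm.

Next, classify TEX14 on each accepted bridge as absent, partial or complete, with partial signal counting as positive. For each ovary, divide all bridges by the germ cells in that volume for abundance, and divide TEX14-positive bridges by all bridges for maturity. If only maturity rises, the data do not show added connections.

Trust your measured fractions over the approximate ones here, which have limited support and vary with antibodies and staging. If many TEX14 bridges lack RacGAP, check the staining.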